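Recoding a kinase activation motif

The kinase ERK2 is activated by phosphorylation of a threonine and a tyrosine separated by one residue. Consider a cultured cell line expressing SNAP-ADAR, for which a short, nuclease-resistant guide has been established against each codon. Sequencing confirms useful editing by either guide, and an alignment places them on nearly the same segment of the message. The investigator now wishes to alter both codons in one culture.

A hasty reading of the alignment would declare the guides incompatible, confusing chemical survival with time spent bound. Short guides apparently release the message after editing it, allowing both to act in turn. Begin, therefore, by co-transfecting them in one mixture at their established doses. This practice rests on little direct evidence, so verify each site's yield against a dose-matched control in which the other guide is replaced by a distant one that also recruits the editor. Reserve sequential delivery or a dual-site design for a deficit seen only with the overlapping partner.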